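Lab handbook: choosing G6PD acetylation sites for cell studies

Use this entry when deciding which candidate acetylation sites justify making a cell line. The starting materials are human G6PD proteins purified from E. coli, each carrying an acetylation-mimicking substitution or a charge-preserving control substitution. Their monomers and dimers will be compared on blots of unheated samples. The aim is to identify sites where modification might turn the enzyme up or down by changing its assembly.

1. Put wild type on every gel. It runs mostly as monomer under partially native conditions, while some severe, low-activity variants persist as slow dimer. Reading extra dimer as activation could therefore reverse your conclusion.

2. Try wild type and a known Class I variant first, with activity assays, because the pattern is not consistent between laboratories.

3. Fix the conditions, since they affect the monomer share. Incubate 850 nM protein in 50 mM Tris (pH 7.4), 150 mM NaCl at 23 °C for 30 minutes. Add Laemmli buffer minus SDS and reductant, run directly on an SDS gel unboiled, and blot.

4. Measure the monomer and all three bands near 116 kDa individually, in triplicate or more. Summing them obscures the slowest.

5. Suspect mimics with surplus slow dimer only if your deficient control reproducibly gains it and loses monomer. Failing that, substitute size exclusion and thermostability for the gel.

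6. Assay every protein, because impaired enzymes can migrate normally. Advance the sites where the mimic changes activity relative to both wild type and its charge-preserving control.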